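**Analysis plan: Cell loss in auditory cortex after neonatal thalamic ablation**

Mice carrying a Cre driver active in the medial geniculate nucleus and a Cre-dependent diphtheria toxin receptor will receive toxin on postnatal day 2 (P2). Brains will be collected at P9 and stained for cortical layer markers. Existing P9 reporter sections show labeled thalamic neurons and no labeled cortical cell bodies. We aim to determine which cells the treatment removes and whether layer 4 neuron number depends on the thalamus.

**Candidate targets.** We will define possible direct targets from P2 reporter brains, including auditory cortex and brainstem, and will include faint labeling. The P9 sections cannot exclude targets, because fluorescence may fade in permanently recombined cells and low receptor levels permit killing.

**Time course.** Dying cells and microglial accumulation will be scored by layer every day from P2 to P9. Unintended death may peak five to six days after toxin and resolve before collection. Since that expectation derives from one driver dosed at birth, no day will be skipped.

**Survival.** Every layer will be counted in strips 200 µm wide and reported as 100 × ablated count / control count, relative to toxin-treated Cre-negative littermates. Layers unlabeled at P2 will be the specificity controls. Thalamic loss will also be measured directly.

**Attribution.** Using receptor electroporation, we will separately ablate the thalamus and any unintended cortical target. A layer 4 deficit will be assigned to the thalamus if only the thalamic lesion reproduces it. Loss within labeled layers will be described as probably direct, with lost connections a possible contributor.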